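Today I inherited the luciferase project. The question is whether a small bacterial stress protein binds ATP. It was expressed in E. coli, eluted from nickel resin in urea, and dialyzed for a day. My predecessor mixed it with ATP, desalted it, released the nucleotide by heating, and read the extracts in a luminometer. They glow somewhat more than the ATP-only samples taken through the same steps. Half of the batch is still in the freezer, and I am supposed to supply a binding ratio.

Luciferase will respond to ATP wherever it came from, so I need to know whether the protein had some to begin with. My instinct says that urea and a day of dialysis would have stripped it clean, but cellular ATP and ADP can outlast both. The ATP-only samples contain no protein and tell me nothing about that. Some of the extra light might be a leftover from the culture.

I will thaw the remainder and run portions with and without ATP, alongside ATP alone and plain buffer. All four get identical desalting and heating. I will measure protein recovery before heating and spike separate aliquots with known ATP to check the light response.

Working in moles, my total is (protein given ATP − ATP alone)/recovered monomer. My baseline is (protein never given ATP − buffer)/recovered monomer. I will record both and their difference, and claim additional binding only if that difference exceeds replicate uncertainty.

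There is little evidence on how widely proteins retain nucleotide this way, and I expect only a trace. Still, a trace could explain a faint signal. If my measured baseline proves negligible, I can drop the correction for this batch.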